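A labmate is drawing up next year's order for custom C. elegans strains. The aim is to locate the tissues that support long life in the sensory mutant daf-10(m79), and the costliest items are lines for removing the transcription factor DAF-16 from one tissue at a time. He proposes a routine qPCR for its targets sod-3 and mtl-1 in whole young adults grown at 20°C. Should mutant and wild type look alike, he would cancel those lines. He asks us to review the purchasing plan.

The cancellation rule would discard lines the project has good reason to buy. In this allele, at this age and temperature, whole-worm sod-3 and mtl-1 do not rise, while most of the lifespan extension requires DAF-16. The reason for that mismatch is unsettled. Revise the plan as follows, giving priority to the cross, which is all the purchase depends on.

First, if he wants the expression data, he should add a daf-2 insulin receptor mutant, where both genes respond well. He should match age, temperature and bacterial food, and use several reference genes and at least three biological replicates. No induction in daf-2 means the assay needs fixing. Induction in daf-2 alone says the assay works, but cannot exclude DAF-16 in daf-10.

Second, he should cross in the null allele daf-16(mu86) and measure lifespan in wild type, daf-10, daf-16 and the double mutant together. The extension with DAF-16 is daf-10's mean lifespan divided by wild type's, minus one. The extension without it is the double's divided by the daf-16 single's, minus one. Separate baselines matter because losing daf-16 itself shortens life. A reduced extension means partial dependence, none means complete dependence, and an unchanged one would send him elsewhere. This establishes need, without showing that DAF-16 has become more active.

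Third, if the tissue work needs an RNA readout, he should try dod-24 and T24B8.5 in those four strains. DAF-16 represses them in other settings and both fall in daf-10, but he must find out whether that fall requires it. Induced candidates such as sodh-1 should be scored separately. A gene qualifies only if its change shrinks without daf-16, judged by the interaction in a two-way ANOVA on reference-normalized cycle thresholds. For failures, he should test immune signalling, since these genes respond to infection, and the nuclear receptor DAF-12, which the dod-24 decrease requires.

Keep the lines in the budget, and release the order on the four-strain lifespan result.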